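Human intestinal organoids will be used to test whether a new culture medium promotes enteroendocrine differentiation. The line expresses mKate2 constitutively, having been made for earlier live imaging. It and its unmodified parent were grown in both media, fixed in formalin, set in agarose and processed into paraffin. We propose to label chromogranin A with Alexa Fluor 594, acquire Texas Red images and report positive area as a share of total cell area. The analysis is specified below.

A fluorescence image records everything in a section that emits within the filter's range. Here that may include mKate2 itself, which can withstand formalin, embedding and dewaxing and shares the Texas Red range with Alexa Fluor 594. Because enteroendocrine cells are scarce and the reporter is widespread, reporter area could overwhelm the endpoint.

Persistence is known qualitatively from mouse airway, so we will first test it in these organoids. Reporter and parental sections from each medium will be dewaxed, rehydrated and mounted with nothing but DAPI. We will capture each prospective channel using equal exposures and display ranges. Cytoplasmic glow confined to the reporter line will be read as mKate2.

Chromogranin A will be assigned to Alexa Fluor 488 if green autofluorescence is low, or otherwise to Alexa Fluor 647 after a bleed-through check. Parental sections will establish stain specificity. One threshold, chosen to leave antibody-free reporter sections virtually empty in the selected channel, will serve for both media. Any sections already labelled with Alexa Fluor 594 will be replaced by new cuts.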